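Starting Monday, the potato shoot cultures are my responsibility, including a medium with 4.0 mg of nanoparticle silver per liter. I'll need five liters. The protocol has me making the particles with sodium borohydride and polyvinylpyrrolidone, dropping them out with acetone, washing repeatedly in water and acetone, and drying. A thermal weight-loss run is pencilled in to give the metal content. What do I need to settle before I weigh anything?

Sodium borate stays in silver powder made like this, washes notwithstanding, and it is still there after the polymer burns. So the thermal run can tell me only the highest possible silver content. If I took it literally, I'd underdose all five liters.

I want an X-ray diffraction scan first, with Cu Kα from 4 to 90° 2θ. Anything ahead of silver's opening peak near 38° gets compared with tincalconite and borax, the borates to look for.

If they show, I'll try spinning the particles down from plain water. I can't assume that will finish the job, so I'll rescan and watch for clumps or a shrinking yield.

The number I really need comes from digesting a weighed bit of the final powder in nitric acid and measuring silver by plasma emission. A clean scan won't replace that, since it says nothing about polymer or noncrystalline salt.

Five liters require 20 mg of silver. I'll book the assay and weigh out 20 mg divided by the silver mass fraction it returns.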